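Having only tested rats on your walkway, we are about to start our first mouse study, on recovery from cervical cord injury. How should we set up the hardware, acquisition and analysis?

Build a separate mouse configuration, because rat settings will miss their small, faint prints. These starting values assume a CatWalk-style system.

1. Narrow the corridor to about 4 to 5 cm to discourage turning. Move the camera closer, covering roughly 30 to 40 cm, then refocus and recalibrate.

2. Set gain and threshold using your lightest mice, ideally including an injured pilot animal, since weak forepaws barely register. Then lock the settings.

3. Train for three to five days in a dark room with the home cage at the exit, and record two baselines. Clean thoroughly and book rat-free days, because rat odour makes mice freeze.

4. Collect three to five uninterrupted runs, each with at least three step cycles. Start with limits of 0.5 to 5 seconds and 60% speed variation, tightening the latter for analysis. Test weekly once weight-supported stepping returns.

5. Choose one primary forelimb measure, such as contact area, with stride length, duty cycle and regularity as secondaries. Check labels blind, keep sides separate for unilateral injuries, adjust for speed and treat the mouse as the experimental unit.

Record unused paws as an outcome so that your worst animals don't vanish as missing data. Add cylinder testing for asymmetry or pellet reaching for dexterity, which the walkway misses.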